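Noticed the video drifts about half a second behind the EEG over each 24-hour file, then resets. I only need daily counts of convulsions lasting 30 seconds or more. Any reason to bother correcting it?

No, I'd leave it. Half a second is under 2% of your shortest qualifying convulsion, so you'll have no trouble matching an EEG event to its video. Because the offset resets with each file, it won't build up over the study either. It amounts to about six parts per million, which is ordinary for two devices running on separate clocks.

Your durations are safe too. The start and end of a convulsion shift by almost exactly the same amount, so the error across a 30-second event is about 0.2 milliseconds, far less than one video frame. Just take both times from the same source. I'd use the video if your cutoff refers to the visible convulsion, since the electrographic seizure often lasts longer. Assign each event to a day by its EEG onset, so that one spanning two files is counted only once.

Correction would only be worthwhile if you later wanted fine timing, such as matching individual jerks to spikes or asking whether the discharge precedes the first movement. Provided the drift is steady, you could do that afterward by rescaling the video timestamps within each file, so you lose nothing by waiting. For now, note the drift in your records, keep the original files and carry on counting.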